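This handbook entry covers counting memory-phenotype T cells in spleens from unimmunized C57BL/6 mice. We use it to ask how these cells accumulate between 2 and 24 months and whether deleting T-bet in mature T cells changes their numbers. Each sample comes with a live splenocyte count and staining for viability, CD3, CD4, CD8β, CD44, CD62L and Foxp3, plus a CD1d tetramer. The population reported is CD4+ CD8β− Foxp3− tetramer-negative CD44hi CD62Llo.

A gate counts every cell type that shares its markers. In CD8 work, the CD44hi CD122hi CD49dlo virtual memory gate also holds Ly49+ regulatory cells, whose midlife peak and apparent independence from T-bet distort comparisons. That gate needs splitting by Ly49, although published findings are mixed and users should verify the pattern in their own animals. This entry counts CD4+ CD8β− cells, so those CD8 cells cannot contribute, and the ordinary procedure applies.

1. Gate live singlet CD3+ lymphocytes, because dead cells and doublets create false marker combinations.
2. Select CD4+ CD8β− cells to restrict the count to the intended lineage.
3. Exclude Foxp3+ and tetramer-positive events, because CD4 regulatory cells and NKT cells can also be CD44hi.
4. Draw the CD44hi CD62Llo gate consistently, so that groups remain comparable.
5. Multiply its share of live singlets by the splenocyte count, because percentages can rise merely through loss of naive cells.
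6. Compare genotypes within each age, so that aging is not mistaken for an effect of deletion.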